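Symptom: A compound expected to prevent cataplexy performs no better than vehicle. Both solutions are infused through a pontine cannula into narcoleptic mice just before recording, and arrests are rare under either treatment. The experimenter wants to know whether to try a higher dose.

Check the vehicle counts against preoperative counts before changing the dose. Cannulating and infusing the pons can itself cut arrests by about 95%, to under one in three hours, which intraperitoneal saline does not do. Against that floor, large increases show up but suppression hardly can. The size of the drop rests on little evidence, so measure it in your own animals. Then pilot untested remedies such as habituation or longer recovery, and retest once vehicle sessions reliably contain several arrests. Until then, call the result inconclusive.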